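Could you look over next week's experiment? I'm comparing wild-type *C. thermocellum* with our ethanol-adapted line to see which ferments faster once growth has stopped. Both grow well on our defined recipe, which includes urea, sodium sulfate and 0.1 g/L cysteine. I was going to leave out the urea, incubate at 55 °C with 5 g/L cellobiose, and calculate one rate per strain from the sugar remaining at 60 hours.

That endpoint could understate both strains, because nitrogen-deprived cells stall after about a day, stranding roughly half the cellobiose. Here is my plan.

1. Retain urea, omit sodium sulfate and lower cysteine to 0.01 g/L, so that sulfur limits growth.
2. Allow approximately one doubling, then measure from each strain's OD plateau.
3. Base rates and yields on moles of cellobiose consumed minus half the moles of glucose released.
4. Compare strains over matching intervals, as rates drop quickly at 55 °C.

The recipe has had little testing, so confirm that both strains stay active throughout.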